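Disabling something often leaves a little activity, and a little can do a lot.

The yeast proteasome, a protein-degrading machine, holds its cap on with three-residue tails. Trimming one residue from the Rpt2 tail leaves the complex apparently stable under challenge, possibly because the stump still grips. Removing all three reveals that the tail contributes.

A plasmid encoding benzoate uptake and attachment to coenzyme A can be impossible to clone in E. coli, even with its genes switched off. Leaky expression and traces of substrate probably tie up this scarce, essential cofactor. Neither the trimming nor the switch can be taken as zero.

**Exercise**

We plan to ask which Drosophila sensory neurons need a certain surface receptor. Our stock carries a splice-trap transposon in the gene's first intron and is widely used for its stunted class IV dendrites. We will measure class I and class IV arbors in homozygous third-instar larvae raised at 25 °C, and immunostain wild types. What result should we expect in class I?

**Solution**

The plan obstructs a function while leaving the means to perform it. Such obstacles can be bypassed, and cells with modest needs may never register the shortage. The intact coding exons correspond to the tail's stump, and splicing past the transposon to the leaky switch. Here, though, the remainder would hide damage, whereas in the plasmid it probably causes it. Class I could look normal whether or not it needs the receptor.

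Whether this stock leaks must be tested. Its severity is no guarantee, since the mouse Sema6a LacZ trap stunts one type of retinal starburst cell yet spares another that also needs the gene, apparently through residual function. Obtain a germline deletion, verify protein loss by western blot, and compare both classes at matched stage and background. Should class I fail to stain, examine whole cells carrying a tagged allele at several stages before declaring the receptor absent.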